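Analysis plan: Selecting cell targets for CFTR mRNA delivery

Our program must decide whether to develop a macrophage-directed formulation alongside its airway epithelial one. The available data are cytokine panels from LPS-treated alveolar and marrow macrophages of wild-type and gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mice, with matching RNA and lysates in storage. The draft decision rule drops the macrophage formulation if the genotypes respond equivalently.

Defer the formulation decision until the panel has been repeated in macrophages shown to lack CFTR. The gut-corrected strain expresses its human rescue gene in macrophages, so these cells probably already contain what we propose to deliver. Applying the draft rule could discard a useful target.

We will first assay stored RNA, after DNase treatment, for human CFTR and the disrupted region of mouse Cftr. Each run will include a positive control for each species and reactions lacking reverse transcriptase. Lysates will be probed with an antibody that detects both proteins. The existing panels will be reported with these findings but excluded from the decision.

The deciding comparison will use transgene-free nulls and their wild-type littermates, with macrophages subjected to the same checks. We will set equivalence margins beforehand and treat each mouse as one observation. Only equivalence in this comparison will count against the macrophage formulation.

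We will not assume that a defect will emerge, because evidence that the transgene alters cytokine responses is much thinner than evidence that it is expressed.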